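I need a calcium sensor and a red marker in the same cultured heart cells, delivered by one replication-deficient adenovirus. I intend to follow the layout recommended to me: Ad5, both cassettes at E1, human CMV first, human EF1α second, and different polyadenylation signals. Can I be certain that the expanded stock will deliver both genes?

I can't be certain, but this is the right first attempt. Pairing human with simian CMV can cost ChAd63 nearly all its upstream gene within three passages, probably through promoter recombination. My layout gives a usable vector with other genes, though I can't credit EF1α alone, since the backbone, inserts and cloning route differ too. I'll build it as planned, then digest purified viral DNA from my working passage beside the parental plasmid, releasing the sensor gene. If that band weakens and others appear, I'll reject the stock. If the patterns match, I'll start imaging.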